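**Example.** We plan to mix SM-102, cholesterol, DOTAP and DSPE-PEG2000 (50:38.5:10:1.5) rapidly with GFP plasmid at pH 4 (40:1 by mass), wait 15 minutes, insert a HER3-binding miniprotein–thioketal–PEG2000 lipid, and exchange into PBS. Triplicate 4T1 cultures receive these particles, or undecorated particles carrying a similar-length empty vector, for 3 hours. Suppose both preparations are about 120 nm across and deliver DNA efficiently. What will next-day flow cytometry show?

I first ask what can fluoresce here. Only the decorated particles carry a GFP gene, and neither the lipids nor the miniprotein is described as labelled. Since both preparations deliver DNA efficiently, I need not doubt uptake or escape from endosomes. Plasmid also has to reach the nucleus, but 4T1 cells divide quickly, and a day is enough for many to pass through mitosis and make mature GFP. A three-hour exposure is compatible with that, because internalized particles remain after the medium is changed.

Could cationic lipid and foreign DNA stress the cells enough to mimic GFP? They can raise green autofluorescence, especially in dying cells, but that shift is usually small beside plasmid-driven expression, which often reaches tens to hundreds of times background. The empty-vector particles provide a similar lipid and DNA load, so they set a suitable gate among live single cells.

I also consider whether the difference could be read as HER3 targeting. The preparations differ in both ligand and cargo, and the control would stay dark however well it entered cells. That limits the interpretation without changing the predicted signal.

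I expect a clear GFP-positive population, with a broad range of brightness, in all three cultures given the decorated GFP particles, and only background fluorescence in the empty-vector cultures. The exact positive percentage cannot be predicted from these details. This will demonstrate delivery and expression. Measuring any benefit from the miniprotein would take undecorated particles carrying the same GFP plasmid.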